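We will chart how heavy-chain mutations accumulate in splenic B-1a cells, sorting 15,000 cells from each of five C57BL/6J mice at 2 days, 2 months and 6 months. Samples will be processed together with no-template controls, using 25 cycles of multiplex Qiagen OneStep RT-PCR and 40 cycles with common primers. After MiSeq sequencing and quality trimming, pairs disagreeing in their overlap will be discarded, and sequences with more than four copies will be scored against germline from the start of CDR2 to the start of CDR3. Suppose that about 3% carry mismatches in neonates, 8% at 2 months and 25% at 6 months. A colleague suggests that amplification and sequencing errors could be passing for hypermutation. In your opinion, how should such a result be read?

The colleague is right that errors will occur. Overlap checking removes most sequencing miscalls, and the copy threshold removes most scattered, late PCR errors, but a mistake made during reverse transcription or an early cycle can be copied often enough to pass both. The no-template controls reveal contamination and do not measure this error.

Could the survivors produce the trend? They would have to be much more frequent in older mice, yet every age contributes the same number of cells, is processed together, and is scored over the same stretch of roughly 140 bases. The enzymes should make mistakes at about the same rate throughout. The neonatal samples therefore provide a practical ceiling on the background: even if all their mismatches are artefacts, the whole procedure yields only about 3% falsely mutated sequences. Explaining the 6-month value would take about eight times that.

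Subtracting the entire neonatal figure still leaves roughly 5 percentage points at 2 months and 22 at 6 months. Error thus matters for the neonatal value itself, which should not be taken as evidence of hypermutation at birth, but it hardly touches the rise.

Provided the five mice at each age broadly agree, the result should be read as a real accumulation of somatically mutated heavy chains in splenic B-1a cells, from few or none in neonates to a modest fraction at 2 months and between a fifth and a quarter at 6 months.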